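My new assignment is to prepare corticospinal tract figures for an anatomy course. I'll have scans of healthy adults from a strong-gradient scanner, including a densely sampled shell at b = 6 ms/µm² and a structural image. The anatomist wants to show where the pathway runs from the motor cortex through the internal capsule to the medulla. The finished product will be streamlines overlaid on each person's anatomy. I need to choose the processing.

This tract and this diffusion weighting remind me of the trouble with axon sizing. When two high-b shells are converted to radii in healthy corticospinal tracts, the spherical mean and spherical variance give systematically different answers, each of them repeatable. For a calibre measurement I would calculate both and, if they stayed apart, describe them as effective MR radii.

These figures show only the pathway's course, though. I need fibre directions, and nothing in the job converts signal decay into a cylinder radius. A second radius estimator would have nothing to check.

Ordinary tractography fits the purpose. I'll denoise the images and correct for motion, eddy currents, susceptibility distortion and gradient nonlinearity. Then I'll estimate fibre orientations by constrained spherical deconvolution and run probabilistic tracking from the precentral gyrus. Streamlines must pass through the posterior limb of the internal capsule, the cerebral peduncle and the medullary pyramid, and I'll exclude any that stray into the corpus callosum or cerebellum. After inspecting the bundles against the structural images, I'll export the overlays for the course.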